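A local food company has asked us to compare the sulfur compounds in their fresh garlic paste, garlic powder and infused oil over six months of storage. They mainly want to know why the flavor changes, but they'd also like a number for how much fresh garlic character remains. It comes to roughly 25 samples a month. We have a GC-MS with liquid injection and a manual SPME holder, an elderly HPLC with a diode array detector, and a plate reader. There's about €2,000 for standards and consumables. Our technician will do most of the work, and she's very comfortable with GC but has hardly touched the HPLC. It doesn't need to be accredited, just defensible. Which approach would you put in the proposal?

I'd propose headspace SPME GC-MS to explain the flavor changes, plus a simple HPLC allicin assay for the freshness number. Allicin gives fresh garlic its bite but decomposes in a GC inlet, so GC alone cannot reliably separate it from its storage products.

- For SPME, start with 0.5 g in a 20 mL vial and a DVB/CAR/PDMS fiber. Equilibrate for 15 minutes at 35 °C, extract for 15 and desorb at 250 °C. Follow the diallyl and allyl methyl sulfides, using dipropyl disulfide as internal standard after checking it is absent. Dilute or split if peaks overload.
- For allicin, extract about 1 g in 25 mL of cold water, letting powder first hydrate for ten minutes at room temperature so its enzyme can work. Use a C18 column with 50:50 methanol and water at 1 mL/min, detecting at 240 nm. Keep extracts cold and run them that day.
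- For flavor, have company staff score coded samples for freshness each month, to test whether your number tracks what people perceive.

Report allicin as a percentage of each product's starting value. The oil will contain little, so use its volatile profile and aroma score instead. Compare SPME trends only within a product, because the matrix changes the response. Keep the oil assessment to smelling unless the company has validated botulism controls.

Three batches of each product in duplicate gives 18 samples a month, leaving room for controls. Freeze plenty of day-zero portions, ideally at −80 °C, and add paste measurements in weeks one and two, when allicin may fall fastest.

Allow roughly €600 for fibers and vials, €700 for standards, €500 for a column and solvents, and €200 spare. Include two weeks for your technician to learn the HPLC method.

If the HPLC proves unreliable, use the plate reader to measure total thiosulfinates with cysteine and DTNB. It is less specific, but cheap and defensible as a freshness index.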